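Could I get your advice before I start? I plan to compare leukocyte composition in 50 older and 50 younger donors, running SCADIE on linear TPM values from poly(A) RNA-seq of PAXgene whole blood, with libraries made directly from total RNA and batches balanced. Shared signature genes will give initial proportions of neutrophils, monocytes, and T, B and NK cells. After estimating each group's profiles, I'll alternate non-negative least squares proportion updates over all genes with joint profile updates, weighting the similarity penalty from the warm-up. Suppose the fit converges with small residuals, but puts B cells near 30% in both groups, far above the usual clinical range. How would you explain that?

I'd suspect a fitting artefact driven by globin RNA. PAXgene captures reticulocyte RNA, and without depletion, globin often makes up half or more of the poly(A) reads. Would updating over all genes really matter, then? Here it would, because linear least squares is dominated by the largest values, and you have no erythroid component. One leukocyte profile, plausibly your B cells, can absorb the globin and track reticulocyte content in both groups while leaving small residuals. I'd look for HBB and HBA1/2 in that fitted profile, and compare with the initial signature-only proportions. Then remove globin and other erythroid genes, renormalise, refit with signature-only proportion updates, and check against measured counts.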